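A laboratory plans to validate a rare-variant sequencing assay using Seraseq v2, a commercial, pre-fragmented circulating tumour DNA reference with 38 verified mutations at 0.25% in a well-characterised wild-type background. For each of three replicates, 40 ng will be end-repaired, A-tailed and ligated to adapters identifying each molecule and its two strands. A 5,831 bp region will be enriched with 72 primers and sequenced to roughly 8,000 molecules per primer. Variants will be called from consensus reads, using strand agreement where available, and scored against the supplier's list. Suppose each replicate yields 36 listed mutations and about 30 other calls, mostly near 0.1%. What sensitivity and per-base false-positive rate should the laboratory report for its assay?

Taken at face value, sensitivity is 36/38, or about 95%, at an allele fraction of 0.25%. Thirty extra calls among 5,793 presumed wild-type positions give a false-positive rate of about 0.52% per base, or roughly 5,200 per megabase.

That second calculation assumes that every unlisted position in the material really is wild type down to 0.1%. The supplier's list verifies the mutations that were added, and characterising the background genome establishes its genotype. Neither shows that the finished product is free of rare changes introduced during growth, synthesis, amplification or fragmentation. Changes fixed in both strands would be correctly detected by the assay and then scored as its mistakes.

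The numbers make this a serious possibility. A call at 0.1% among 8,000 molecules rests on about eight independent molecules. Residual sequencing and PCR errors should seldom produce that after consensus calling, especially where both strands agree. Changes or damage already in the reference could do so, and could account for most of the 30 calls. However, the assay's own end repair can also copy damage into the second strand, so strand agreement alone does not clear the assay. Replicates cannot settle the question either, because they share both the material and the workflow.

The laboratory should run high-quality wild-type genomic DNA, gently fragmented with enzymes, or healthy-donor plasma DNA, at the same input, depth and thresholds. If the extra calls largely disappear, the reference is implicated. Recurrent calls can also be checked in the reference by an independent method.

The sensitivity of about 95% holds and can be reported. The 0.52% figure should be described only as the rate of unlisted calls in this material, an upper bound on assay error here. The assay's own false-positive rate must come from the independent negative samples.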